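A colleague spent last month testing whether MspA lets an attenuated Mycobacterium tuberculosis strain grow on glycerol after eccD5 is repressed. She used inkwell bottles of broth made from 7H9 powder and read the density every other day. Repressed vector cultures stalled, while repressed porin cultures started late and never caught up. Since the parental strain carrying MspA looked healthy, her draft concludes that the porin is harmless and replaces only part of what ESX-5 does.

She should repeat the curves in a base prepared without added copper or zinc. The powder contains enough of either to inhibit an MspA-expressing eccD5 knockdown, which can make complete rescue look partial. Copper is the usual suspect with this porin, but taking it out leaves the zinc to do the same damage. Iron is tolerated, so if omitting all three metals makes growth impractically poor, she can put back ferric ammonium citrate at 40 mg/L.

Her healthy parental control does not show that the porin is harmless in the knockdown. The conditional strain can be sensitive even before anhydrotetracycline is added, possibly because its ESX-5 activity is already imperfect. She should overlay its untreated porin and vector curves and look for a delay.

The repeat needs all controls in the new medium, with matched antibiotics, as kanamycin can bind copper. Single-metal add-backs are also worthwhile, because the effect is documented in only one strain. I would withhold the claim of partial replacement unless the shortfall persists with both copper and zinc left out.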